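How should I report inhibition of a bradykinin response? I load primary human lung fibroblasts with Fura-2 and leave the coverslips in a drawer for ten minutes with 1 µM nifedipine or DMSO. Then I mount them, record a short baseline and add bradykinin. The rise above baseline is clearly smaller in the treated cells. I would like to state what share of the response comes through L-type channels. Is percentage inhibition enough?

Preincubating and then subtracting the baseline assumes that the blocker does nothing alone, but nifedipine can raise Ca²⁺ in lung fibroblasts even at 1 µM. Your cells may have left the drawer with elevated Ca²⁺ or depleted stores, and either could pass for inhibition. Evidence for this effect is limited, so check your own cultures.

First apply about 50 mM KCl in place of equimolar NaCl, followed by bradykinin. If the cells answer only to bradykinin, L-type involvement is unlikely.

If KCl works, image fresh coverslips for two drug-free minutes and throughout five to ten minutes of light-protected nifedipine, with matched DMSO runs. Subtract each cell's mean pre-drug ratio from its trace. A rise beyond vehicle and noise makes your percentage uninterpretable, so rely on depolarisation and a structurally unrelated blocker, also tested alone. If the trace is flat, add bradykinin with nifedipine still present and compare coverslips with same-day controls.

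Claim an L-type contribution only when a blocker that is silent alone reduces both the KCl and bradykinin responses.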